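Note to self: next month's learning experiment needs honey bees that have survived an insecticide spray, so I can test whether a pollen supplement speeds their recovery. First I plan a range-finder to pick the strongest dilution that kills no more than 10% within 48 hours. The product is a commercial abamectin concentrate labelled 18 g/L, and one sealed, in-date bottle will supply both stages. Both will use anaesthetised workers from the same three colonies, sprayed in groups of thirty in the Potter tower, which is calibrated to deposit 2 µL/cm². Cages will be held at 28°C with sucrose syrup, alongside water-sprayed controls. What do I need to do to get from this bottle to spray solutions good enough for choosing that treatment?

The range-finder has to identify a dilution of this product that I can reproduce next month. The same bottle, colonies and tower will serve both stages, so consistent preparation matters more than the exact abamectin content.

The label could be slightly off, but any error will carry into both stages and be absorbed in the observed mortality. A chemical assay would not change my choice. Substantial decay over a month also seems unlikely for an in-date concentrate kept capped and stored as directed. Solvents and surfactants may contribute to toxicity, but they are part of the spray the bees must survive, so water remains a suitable control.

The diluted material is more vulnerable, because an emulsion can separate and abamectin is sensitive to light. Either could make nominally identical sprays differ between days. Pipetting tiny volumes of viscous concentrate would also add error, which an intermediate stock avoids.

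Making 1.00 mL up to 100 mL with water gives a nominal 180 mg/L. At 2 µL/cm², that deposits 0.36 µg/cm². I do not know how much each bee will retain, but I do not need to if spraying stays the same. Abamectin is very toxic to bees, so the series should extend far below that stock. Eight threefold steps run from 60 mg/L to about 0.03 mg/L, which I expect to bracket the limit. The anaesthetised, water-sprayed controls will show whether handling alone is killing bees.

I will trust the label, shake the bottle, make that stock and dilute it serially in the same water used for the controls, spraying from weakest to strongest and recording concentrations as nominal. My two precautions are to prepare the solutions fresh in amber glass on each spraying day and to remix each immediately before loading the tower. I will then take the strongest dilution that kills no more than 10% at 48 hours and repeat its recipe next month. I am confident that ordinary careful dilution is enough, and expect variation among bees to outweigh any preparation error.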